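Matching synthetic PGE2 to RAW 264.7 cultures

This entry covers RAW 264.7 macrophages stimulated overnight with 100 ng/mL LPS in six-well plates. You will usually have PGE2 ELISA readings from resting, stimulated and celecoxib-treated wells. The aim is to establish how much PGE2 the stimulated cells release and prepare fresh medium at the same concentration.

1. Use the ELISA only to follow rises and falls in prostaglandin output. It can overstate PGE2, probably by detecting other cyclooxygenase products. Celecoxib suppresses those as well, so that control cannot establish specificity.
2. Snap-freeze duplicate cell-free aliquots at harvest, so that two assays can examine identical material.
3. Spike one with a known 2–3 ng of PGE2-d4 per mL before lipid extraction. The label is lost in step with native PGE2, which corrects for recovery.
4. Submit it for C18 liquid chromatography with tandem mass spectrometry in negative mode (PGE2, m/z 351.2→271.1; label, 355.2→275.1). Require blanks, known spikes and standards showing separation from PGD2, which otherwise counts as PGE2.
5. Read nanograms from a standard curve of area ratios and divide by sample volume. Prepare your medium from this value (1 ng/mL is 2.84 nM).
6. Run the duplicate by ELISA and divide by the mass spectrometry result, since experience differs between labs. A ratio near one supports the kit, but recheck whenever cells or treatments change.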